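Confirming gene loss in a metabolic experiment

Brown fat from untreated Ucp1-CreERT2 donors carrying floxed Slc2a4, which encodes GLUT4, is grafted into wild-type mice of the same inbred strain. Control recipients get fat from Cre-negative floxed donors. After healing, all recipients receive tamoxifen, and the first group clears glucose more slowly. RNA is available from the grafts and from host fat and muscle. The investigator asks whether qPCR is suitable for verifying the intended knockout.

The amount of mapping needed depends on which cells carry the driver. When an animal inherits Ucp1-CreERT2, every tissue has it, and recombination may occur somewhere a dissection list overlooks. Limited evidence points to a small share of choroid plexus cells. Such animals warrant a fluorescent reporter survey before a systemic effect is assigned to brown fat.

These recipients, however, are wild type. Their own tissues, including the brain, contain neither Cre nor a floxed allele. Tamoxifen can therefore trigger deletion only in donor-derived cells, and ordinary qPCR is appropriate.

Use an assay with a primer inside the deleted region, normalize to stable reference genes, and compare Cre-positive with Cre-negative grafts. With amplification efficiencies near 100%, relative expression is 2 raised to the power −ΔΔCt. Treat each recipient as one replicate, and confirm protein loss if material permits. Check that both sets of grafts are healthy and similar in size, since poor engraftment could also affect glucose clearance. The deletion can then be described as restricted to the transplanted tissue.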